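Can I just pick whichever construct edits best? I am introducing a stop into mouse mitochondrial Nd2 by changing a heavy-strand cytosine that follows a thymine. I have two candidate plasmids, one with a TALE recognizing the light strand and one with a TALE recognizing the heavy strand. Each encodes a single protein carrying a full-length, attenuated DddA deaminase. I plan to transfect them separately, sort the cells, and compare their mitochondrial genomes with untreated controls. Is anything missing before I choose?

Your plan is sound. An extra design decision arises when the deaminase is split at G1333 between two TALEs. For a central cytosine, the C-terminal half then belongs on the TALE recognizing the opposite strand, and the N-terminal half on its partner, because the reverse arrangement can edit poorly.

Each of your proteins carries the whole deaminase, so there are no halves to assign and no reciprocal pair to build. Compare the two plasmids as planned, and keep the one with good target editing and the fewest changes elsewhere.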